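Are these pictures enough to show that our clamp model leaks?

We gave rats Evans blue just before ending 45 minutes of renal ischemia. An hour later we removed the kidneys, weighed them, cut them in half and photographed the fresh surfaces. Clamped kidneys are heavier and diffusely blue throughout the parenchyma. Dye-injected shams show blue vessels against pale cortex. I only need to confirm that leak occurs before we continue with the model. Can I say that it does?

The usual approach is to take blue tissue as the sign of leak, and its flaw appears when it is carried over to thin paraffin sections under brightfield. There, leaked dye can be invisible while blood in vessels stays blue, so locating the protein takes albumin immunostaining. You photographed fresh kidney halves, where leaked dye shows well. Your reading is right.

Present the clamped and sham kidneys side by side, with the same dose, circulation time, lighting and white balance. Ask someone unaware of the groups to classify each cut face as diffusely blue or blue only in vessels. Then calculate 100 × kidney weight / body weight for every animal, so that differences in rat size cannot explain the heavier organs. A higher value supports the photographs, although both edema and trapped blood contribute to it.

You can then report gross leakage of dye-labelled plasma protein. The pictures cannot identify individual tubules or the capillaries responsible, but your question requires neither. Carry on with the model.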